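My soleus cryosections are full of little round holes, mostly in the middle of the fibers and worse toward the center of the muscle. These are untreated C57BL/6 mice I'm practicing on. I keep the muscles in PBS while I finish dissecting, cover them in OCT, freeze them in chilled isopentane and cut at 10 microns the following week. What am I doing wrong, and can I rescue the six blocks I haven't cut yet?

Those holes are almost certainly ice crystal damage, which is worst where the tissue freezes slowest. The PBS soak adds water, a thick coat of OCT insulates the muscle, and your isopentane may not be cold enough.

Skip the soak and freeze each soleus promptly, keeping it on barely damp gauze if it must wait. Blot it, then mount it at resting length on cork with as little OCT as possible. Cool the isopentane in liquid nitrogen until white solid forms on the bottom and sides of the cup, around minus 155°C, since dry ice is much less reliable. Plunge for 15 to 20 seconds, transfer to dry ice with precooled forceps, and store sealed at minus 80°C. A week's storage is fine, but a soleus can thaw in seconds between your fingers, so carry blocks on dry ice.

The six blocks may be partly rescuable. Cut a test section from one, and if it has holes, let it just thaw, remove the OCT, blot and refreeze as above. This often improves the appearance considerably, though I wouldn't trust the tissue for fiber size measurements. Treat the others only if the first improves.

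On your next mouse, freeze one soleus each way and cut both that day to confirm the fix.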